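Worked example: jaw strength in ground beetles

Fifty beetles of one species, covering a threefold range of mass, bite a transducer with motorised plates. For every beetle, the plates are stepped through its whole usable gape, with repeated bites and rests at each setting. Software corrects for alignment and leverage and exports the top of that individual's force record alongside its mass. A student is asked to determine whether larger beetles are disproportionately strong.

Data of this kind arise when an instrument traces a complete force-angle relationship for each animal and saves its summit. The exported table looks just like one from fixed plates, with a single force per beetle, so the protocol must be read before the analysis is chosen.

With fixed plates, each animal supplies one point on its curve. Because the location of the summit can move with body size, those points may lie unequal distances below it, and the widest gape need not be the least favourable. Recovering peak force then calls for an optimum estimated separately in each size class.

Here the plates travelled through every beetle's usable range. Each exported value is already an individual peak, whether or not large and small beetles reached it at the same angle, and the ordinary analysis applies.

Fit log F = a + b log M, where F is the exported force and M is mass. Examine the residuals and calculate a confidence interval for b. An interval wholly above two thirds indicates that force increases faster than geometric similarity predicts.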